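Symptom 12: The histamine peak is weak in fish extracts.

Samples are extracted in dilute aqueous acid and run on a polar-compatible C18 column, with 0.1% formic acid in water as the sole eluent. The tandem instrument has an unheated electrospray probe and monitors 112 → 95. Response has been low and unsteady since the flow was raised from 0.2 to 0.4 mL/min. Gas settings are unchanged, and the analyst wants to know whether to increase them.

Extra nebulizing gas can be counterproductive when a small amine leaves an unheated probe in acetonitrile-rich eluent, because signal may shift from [M+H]⁺ into the acetonitrile adduct. This method uses an aqueous extract and an entirely aqueous eluent, so that cause is absent. Keep m/z 112 and tune the source normally. Water is hard to nebulize and evaporate, and the old settings are probably inadequate for twice the flow.

1. Check for leaks, and make sure that the spray needle is clean and correctly positioned.
2. Raise the nebulizing gas in small steps, injecting the same standard at each. Choose the setting with the best signal-to-noise ratio and repeatable areas.
3. Increase drying gas and desolvation temperature in the same way, within the manufacturer's limits.
4. If response remains unsteady, return to 0.2 mL/min.
5. If standards recover but extracts do not, compare a spiked extract with a clean standard to check for suppression, and dilute or clean up as needed.

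Recalibrate at the final settings and run a low quality control before reporting samples.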